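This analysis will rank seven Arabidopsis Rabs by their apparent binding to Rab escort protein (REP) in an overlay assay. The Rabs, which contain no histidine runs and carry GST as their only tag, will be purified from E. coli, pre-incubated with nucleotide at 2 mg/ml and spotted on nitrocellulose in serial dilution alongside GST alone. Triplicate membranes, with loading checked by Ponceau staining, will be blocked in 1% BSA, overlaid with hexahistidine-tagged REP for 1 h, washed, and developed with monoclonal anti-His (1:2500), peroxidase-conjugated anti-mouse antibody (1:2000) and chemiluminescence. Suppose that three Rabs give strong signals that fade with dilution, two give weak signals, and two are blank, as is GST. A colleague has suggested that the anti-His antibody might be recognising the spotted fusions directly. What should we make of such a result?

We will read this pattern as differential binding of REP, with three Rabs ranked as strong apparent binders, two as weak, and two as showing no detectable binding under these conditions.

Direct recognition by the anti-His antibody is not a credible explanation. The monoclonal recognises a run of histidines, which neither the Rabs nor their tag contain. The blank GST spots show that the shared tag attracts neither the antibodies nor REP, and the two blank fusions show that spotting a bacterially produced GST-Rab is not enough to generate signal. Cross-reaction would require five of the seven Rabs to carry an accidental mimic of the epitope, with three reacting strongly. That is far less likely than REP binding its natural partners, and the only His tag in the assay is on REP.

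Fading with dilution shows that signal follows the amount spotted and lets us compare the Rabs below saturation. We will quantify unsaturated exposures, subtract local background, and compare signals at matched loading, as checked by Ponceau staining. The three membranes will be averaged, and Rabs within a tier will be ordered only where their differences exceed the variation between membranes.

The ranking describes how much REP each immobilised Rab retains through washing, so it will be reported as relative apparent binding. The final result will be the three strong Rabs first, the two weak Rabs next, and the two blank Rabs tied below the detection limit.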